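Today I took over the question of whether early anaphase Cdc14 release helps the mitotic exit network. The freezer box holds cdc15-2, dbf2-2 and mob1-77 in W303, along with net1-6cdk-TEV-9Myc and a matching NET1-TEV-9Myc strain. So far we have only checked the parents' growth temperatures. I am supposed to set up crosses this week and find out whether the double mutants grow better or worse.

I should hold off on those crosses. The tagged allele reportedly worsens cdc15-2 and dbf2-2, whereas untagged net1-6cdk suppresses both. Our matched control would miss anything that requires the tag and substitutions together, so I need an allele with only the six changes.

I will use the mutant as a PCR template, excluding TEV-9Myc, and move the sites into native NET1 by delitto perfetto. Disrupting NET1 impairs growth, so I will insert and replace the cassette in a diploid. Recombination may bring only some sites, which means sequencing everything through the native stop. I must also confirm that Cdc14 stays nucleolar as spindles start elongating.

Then I can cross, germinate at 23°C and genotype by sequencing. I will spot tenfold dilutions of independent doubles and single-mutant siblings on both sides of each growth limit. The mob1-77 singles must remain temperature-sensitive, since W303 can carry a suppressor.

The tag effect rests partly on unpublished work, so I will test both tagged strains alongside. Even clear suppression would not prove that early release inhibits the network, because the substitutions might do other things.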